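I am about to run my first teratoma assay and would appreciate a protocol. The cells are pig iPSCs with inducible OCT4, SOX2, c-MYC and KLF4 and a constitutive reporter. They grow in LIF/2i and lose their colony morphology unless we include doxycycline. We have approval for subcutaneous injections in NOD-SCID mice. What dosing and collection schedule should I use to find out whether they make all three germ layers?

Most people would give little or no doxycycline and wait a couple of months. That suits cells that stay pluripotent with their transgenes off. With a dependent line, expect no tumors in the first four weeks without the drug, although slower ones remain possible. More importantly, tumors grown on it for as long as seven weeks can shrink when it stops, starting at around three days and roughly halving in width within a week. Only one line underlies this, and only anecdotally, so build in a check.

1. Inject 1.5 million cells per mouse, with enough spares for about half to remain tumor-free.

2. Give drinking water containing 2 mg/mL doxycycline for about seven weeks, and confirm that tumors are growing.

3. Assign tumor-bearing mice to either continued treatment or plain water, and measure every tumor daily.

4. If the plain-water tumors shrink, harvest both groups within about a week. If they stay level or enlarge, you can leave them longer.

5. Look in both groups for βIII-tubulin, smooth muscle actin and SOX17 in tissue carrying your reporter. Support the ectoderm call with histology, as βIII-tubulin is not convincing alone.

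6. If all three donor lineages are present on doxycycline, drop withdrawal from later runs. Otherwise, if tumors shrink only off the drug, try stopping it as each approaches 10 mm. Collect at one week, or sooner if it halves or reaches 5 mm.

Is this guaranteed to work? No. Seven weeks on and one week off can yield tissue with markers of all three layers, but it hasn't been shown to outperform other schedules, and the gain from timing by size is unproven. Daily measurements will, however, let you see a decline while there is still tissue to collect. Start with seven weeks of induction and be ready to harvest during the eighth.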